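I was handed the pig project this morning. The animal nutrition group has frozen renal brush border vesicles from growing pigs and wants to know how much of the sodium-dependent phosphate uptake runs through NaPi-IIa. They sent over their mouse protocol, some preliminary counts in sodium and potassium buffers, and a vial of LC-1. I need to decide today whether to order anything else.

First I need a selective NaPi-IIa inhibitor, probably BAY-767, to run beside LC-1. LC-1 hits IIb and IIc too, which hardly matters in mice but adds roughly 20–40 percentage points in humans. I cannot assume pigs resemble mice. After potassium subtraction, I will assign vehicle minus BAY-767 to IIa, BAY-767 minus LC-1 to IIb/c, and whatever survives LC-1 to non-SLC34 transport, dividing each by vehicle uptake. I have no pig selectivity data, so I will check both compounds at working concentration against each of the three pig transporters expressed separately.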